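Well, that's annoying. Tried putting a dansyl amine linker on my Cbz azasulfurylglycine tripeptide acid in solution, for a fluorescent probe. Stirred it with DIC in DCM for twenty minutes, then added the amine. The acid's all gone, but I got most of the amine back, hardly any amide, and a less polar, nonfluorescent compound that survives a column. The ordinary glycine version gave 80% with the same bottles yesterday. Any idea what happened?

Your acid most likely cyclised during those twenty minutes. Unlike glycine, azasulfurylglycine has an acidic sulfamide NH well placed to attack the activated carboxyl, even without base, giving a sulfahydantoin that would be less polar and nonfluorescent. The other candidate is the N-acylurea, which also forms when a DIC-activated acid is left waiting.

Run LC-MS on the isolated compound. The ring will be 18 Da below the acid, while the N-acylurea will be 126 Da above it and show isopropyl signals by NMR.

Either way, I'd protect the sulfonyl-bound hydrazide nitrogen. Just skipping preactivation may not be enough, as the unprotected fragment can transfer only its N-terminal residue to a resin-bound amine, and might do so in solution. Treat the tripeptide tert-butyl ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 at room temperature), purify, and cleave with 1:1 TFA/DCM for 1.5 hours.

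On 10 to 20 mg, mix the protected acid with 1.5 equivalents of amine and 1.1 of Oxyma or HOAt, at about 0.2 M in DCM with enough DMF to dissolve everything. Cool to 0 °C, add 1.1 equivalents of DIC last, and let it warm. Leave out base, unless your amine is a salt, in which case add just enough collidine or N-methylmorpholine to free it. Confirm the mass, then remove Fmoc with 20% piperidine in DMF, which leaves Cbz intact.

Alternatively, couple the dansyl linker to the protected C-terminal amino acid first, then deprotect and form the sulfamide, so the troublesome acid never needs activating. Your recovered amine will do for that. A stronger coupling reagent is unlikely to help.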